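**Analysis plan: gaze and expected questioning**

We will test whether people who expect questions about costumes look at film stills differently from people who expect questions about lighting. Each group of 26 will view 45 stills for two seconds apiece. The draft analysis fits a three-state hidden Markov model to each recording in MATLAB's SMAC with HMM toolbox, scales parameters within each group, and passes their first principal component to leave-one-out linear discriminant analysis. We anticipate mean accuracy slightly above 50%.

With these recordings and the drafted pipeline, the random seed used for fitting moves mean accuracy by a few percentage points and changes whether a weak result is significant. Permuting labels refits no model and misses this variation. We therefore amend the draft.

1. Scaling, the component and the classifier will be learned from training data alone, with groups pooled, because scaling by group leaks labels. How much seed variation survives this correction is unsettled.
2. Every model will be refitted under seeds 1 to 10.
3. Each seed will be cross-validated with the real labels and the same 2,000 reassignments of participants to groups.
4. If shuffled accuracy lies well above 50%, we will inspect preprocessing, reduce features where possible and rerun.
5. We will tabulate each seed's mean accuracy, shuffled accuracy and p value, plus median accuracy across stills tested against shuffled medians.

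We will accept a unanimous verdict if the spread is small beside the margin over chance. Otherwise, we will inspect stills scoring far below chance. If significance flips, we will publish all ten results and describe the finding as fragile.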